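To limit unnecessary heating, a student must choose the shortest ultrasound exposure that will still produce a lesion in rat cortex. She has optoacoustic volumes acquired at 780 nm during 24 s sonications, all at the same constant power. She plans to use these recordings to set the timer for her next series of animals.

Which event should guide the timer?

She should find when the focal signal turns downward during sonication, the probable start of coagulation. Waiting for a steeper rise could mean overtreating, because increased scattering probably dims the core.

How can she tell what the full exposure destroyed?

She should average fractional changes in ellipsoidal shells around the focus and find the outermost whose exponential rise is interrupted before switch-off, regardless of brightness.

Can she adopt the shorter time immediately?

No. Other groups' findings are mixed and onset timing is unverified, so she should test it histologically first.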